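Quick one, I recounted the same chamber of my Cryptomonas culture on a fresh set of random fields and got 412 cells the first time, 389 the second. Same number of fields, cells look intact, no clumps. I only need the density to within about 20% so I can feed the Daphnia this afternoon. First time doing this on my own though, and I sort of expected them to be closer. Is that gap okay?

Yes, that gap is fine. Cells land in fields at random, so a count of about 400 has a standard deviation of roughly its square root, which is 20 cells, or 5%. The difference between two such counts has a standard deviation of about 28, so your 23 is entirely ordinary. I'd only look twice at a gap above about 55.

To get from there to feeding:

1. Pool the counts, giving 801 cells over all the fields you examined. Your counting uncertainty is then about 7% at 95% confidence, comfortably inside the 20% you need.
2. Divide 801 by the total volume of those fields, which is field area times chamber depth times the number of fields in both counts. If you work in cubic millimetres, multiply the result by 1,000 to get cells per mL.
3. Correct for any dilution, including added fixative.
4. Multiply your target food density by the volume of the Daphnia vessel, then divide by the culture density to get the volume to add. For example, reaching 10,000 cells per mL in one litre takes 20 mL of a culture at 500,000 cells per mL.

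Swirl the flask gently just before you take the feed, because Cryptomonas swim and gather unevenly while the culture stands. There's no need to count again today.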